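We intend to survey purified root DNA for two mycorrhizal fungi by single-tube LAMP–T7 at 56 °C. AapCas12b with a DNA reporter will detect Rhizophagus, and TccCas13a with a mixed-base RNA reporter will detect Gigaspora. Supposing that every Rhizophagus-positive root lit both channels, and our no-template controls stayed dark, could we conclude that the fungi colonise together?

You would be inferring an association from two measurements made in one mixture. If the machinery behind one can also drive the other, the assay creates the correlation itself. Here, Rhizophagus could produce your "Gigaspora" signal through Cas12b, suggesting a partnership where only one fungus lives. Dark blanks wouldn't exclude that, since their Cas12b is never activated.

Target-bound AapCas12b can cleave mixed-base RNA reporters, while poly(U) escapes. Evidence on false signals in one tube is conflicting, so first challenge your full mixture with abundant synthetic Rhizophagus target alone. An RNA channel that matches the no-target baseline would support your interpretation.

If it lights, even without Cas13a, withhold the conclusion and save TccCas13a for an internal control. Screen primers and guides for HheCas13a, confirm that it works in one pot, and retest for Gigaspora using that enzyme with 1 µM poly(U) reporter.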